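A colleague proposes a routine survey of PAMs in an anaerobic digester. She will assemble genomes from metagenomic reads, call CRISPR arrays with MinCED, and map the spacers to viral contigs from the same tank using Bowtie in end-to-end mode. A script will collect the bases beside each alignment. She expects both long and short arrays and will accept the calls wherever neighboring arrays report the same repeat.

**Review**

The acceptance rule needs replacing, because neighboring arrays can all carry one truncated repeat. The omitted bases, which can number about eight, then appear on every spacer. That is the case for one short type I-B cluster of Leptospira interrogans serovar Lai in CRISPRCasdb. The rate for MinCED or long arrays is unknown, so she should examine all her calls.

Her mapper makes this matter, since it cannot clip an unmatched end. Real targets may fail to map, and a block on the PAM side would put the motif outside the collected flank.

Before mapping, she should group spacers by repeat family, collapse duplicates, standardize orientation and compare each end. She should also compare repeats with characterized relatives on both strands, relying on that for families with only one or two spacers.

Where nearly all spacers share a terminal block, she should transfer it to the adjoining repeats and extend the one remaining outer repeat equally. This recovers complete repeats, although any improvement in mapping has yet to be shown. Families with varied ends and complete repeats stay as called. I recommend proceeding with this step added.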